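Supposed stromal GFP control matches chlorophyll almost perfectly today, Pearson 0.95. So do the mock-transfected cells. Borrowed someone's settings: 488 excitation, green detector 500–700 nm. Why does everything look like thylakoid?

The green detector is collecting chlorophyll. It is excited well at 488 nm and emits strongly from about 650 nm, peaking near 680, so a 500–700 nm window records thylakoids with or without GFP. The matching mock cells confirm this, and today's 0.95 says nothing about targeting.

For the next session:

1. Keep 488 nm excitation, but narrow the GFP window to 500–530 nm. Collect chlorophyll separately at 660–720 nm, with the pinhole at 1 Airy unit.
2. Set laser power and gain on a transfected cell, avoiding saturation, then image the mock at identical settings. Its chloroplasts should be nearly black in the GFP channel.
3. If the mock still glows, check that the new window was applied, lower the gain and choose intact cells, since dying ones fluoresce green. A lambda scan will separate the GFP peak near 510 nm from background.
4. If both samples are dark, check transfection with cytosolic GFP after about 16 hours of expression.

Real stromal GFP will still overlap chlorophyll substantially, so Pearson alone is a poor test. Better evidence is GFP between the bright grana, or in stromules without chlorophyll, in a zoomed single section.

Today's images are best replaced, and the same cells will do if they are still healthy. Save the corrected settings under a new name.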